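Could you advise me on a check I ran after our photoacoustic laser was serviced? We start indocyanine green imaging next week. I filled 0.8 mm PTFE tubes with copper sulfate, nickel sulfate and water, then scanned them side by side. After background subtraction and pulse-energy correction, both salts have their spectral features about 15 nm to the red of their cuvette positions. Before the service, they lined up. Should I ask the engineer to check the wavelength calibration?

Yes, call the engineer. Tubing becomes a suspect when it holds aqueous indocyanine green, which sticks to PTFE and can give a ring-shaped image with a redder spectrum. Your absorbers are stable sulfate salts that stay in solution, so that explanation does not apply. A shared displacement in both, appearing after a service, points to the instrument. Have the laser output measured with a calibrated spectrometer at several settings, and correct the tuning if the offset is confirmed. Then rescan the same salts to verify that they line up again.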